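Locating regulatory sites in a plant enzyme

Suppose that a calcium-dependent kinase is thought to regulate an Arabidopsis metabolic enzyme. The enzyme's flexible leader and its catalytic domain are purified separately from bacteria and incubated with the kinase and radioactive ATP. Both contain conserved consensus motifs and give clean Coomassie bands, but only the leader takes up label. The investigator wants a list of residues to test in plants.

A clean band says little about folding. A misfolded domain can give no signal even when a smaller part of it is an excellent substrate, although the frequency of this is unknown. Before excluding the catalytic domain, express each motif cluster as a longer fragment and a nested one of roughly 120 residues, cutting inside the domain if necessary. Reproducible, kinase-dependent labeling of either puts its conserved sites on the list, on equal terms with the leader's. Confirm them in native enzyme, because truncation can create artificial access. Exclude a cluster, provisionally, only after short, soluble versions fail.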